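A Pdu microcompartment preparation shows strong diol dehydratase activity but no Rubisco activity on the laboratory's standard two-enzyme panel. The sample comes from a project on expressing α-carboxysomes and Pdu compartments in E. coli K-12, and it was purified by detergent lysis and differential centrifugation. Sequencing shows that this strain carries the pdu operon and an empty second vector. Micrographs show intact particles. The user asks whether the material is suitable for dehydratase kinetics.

Go ahead with this preparation. A missing activity needs investigation when cells make both α-carboxysomes and Pdu compartments, because either standard purification can recover its own type and miss the other. Such cultures must be split, purified both ways and assayed for both enzymes. Here, however, the second vector is empty, so there are no carboxysomes to lose and the Rubisco result is expected. The Pdu procedure alone is appropriate. Measure the protein concentration, determine initial dehydratase rates over a range of substrate concentrations, and report activity per milligram as usual.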